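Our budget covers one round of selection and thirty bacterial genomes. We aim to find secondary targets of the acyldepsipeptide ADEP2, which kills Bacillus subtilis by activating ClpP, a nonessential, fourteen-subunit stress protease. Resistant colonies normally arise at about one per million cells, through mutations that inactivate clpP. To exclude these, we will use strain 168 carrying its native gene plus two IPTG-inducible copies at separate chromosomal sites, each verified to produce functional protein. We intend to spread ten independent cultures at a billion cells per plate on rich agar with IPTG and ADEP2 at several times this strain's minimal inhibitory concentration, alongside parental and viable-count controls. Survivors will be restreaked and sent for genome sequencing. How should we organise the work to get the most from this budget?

Three working copies should deal well with ordinary knockouts. If each fails at about one in a million, losing all three independently is around one in 10^18, far beyond our ten billion cells. Losing induction would not be enough either, because the native gene would still make the cell sensitive.

That arithmetic assumes the copies act independently, but their products assemble into the same fourteen-subunit barrel. A missense variant that still assembles yet blocks activation could disable its normal partners. With equal expression and random mixing, one altered copy supplies a third of the subunits, and the fraction of wholly normal barrels is two thirds to the fourteenth power, about 0.3%. One bad subunit may not suffice, but the average barrel would contain four or five. If such dominant alleles arose at even a hundredth of the usual resistance frequency, we would get about ten colonies per plate. Verifying that each copy works does not exclude this.

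Would secondary-target mutants outnumber them? Probably not, since changing another target leaves activated ClpP free to kill the cell. Survivors must escape that killing somehow, so even those with intact clpP might reflect efflux or altered regulation.

Early mutations could also fill a plate with siblings, but ten independent cultures let us sample separate events, and restreaking on drug should remove transient survivors. The design already covers those concerns.

We should therefore run the selection, but hold back the genomes, because there is a substantial risk of spending most of them rediscovering clpP. First, we should amplify each of the three copies separately, including its promoter, and Sanger sequence them in confirmed survivors from every culture. Only isolates with all three intact should go for genome sequencing, spread across cultures and accompanied by the parent. If none qualify, we keep the remaining money, without concluding that secondary targets are absent. Any new genes we do find will be resistance candidates until shown to encode targets.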